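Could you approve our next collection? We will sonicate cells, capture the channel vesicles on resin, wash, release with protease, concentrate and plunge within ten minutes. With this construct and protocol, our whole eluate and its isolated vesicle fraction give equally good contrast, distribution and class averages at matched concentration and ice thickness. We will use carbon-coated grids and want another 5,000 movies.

Reply: Deterioration during storage is the usual worry, but ten minutes leaves little time for it.

You are also imaging large objects along with whatever small material accompanies them off the resin. Such material probably raises the background, which would explain why washed cell-derived vesicles can image poorly until they are run through a sizing column and collected in the void.

For that to matter, there has to be enough of it to degrade the pictures. Your own matched images show that separating the vesicles gains nothing in this preparation, and that is exactly the condition for omitting the column. Go ahead as written: concentrate the eluate, keep it on ice, apply 2.5 µl per grid and plunge.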